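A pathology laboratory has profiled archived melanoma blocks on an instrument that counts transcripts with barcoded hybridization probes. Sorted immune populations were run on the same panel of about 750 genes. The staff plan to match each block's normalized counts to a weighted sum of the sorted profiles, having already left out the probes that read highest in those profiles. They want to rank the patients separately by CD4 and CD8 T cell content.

Transcript counts add across cells, including malignant cells missing from the reference. For gene g, write Y_g = Σ_c f_c X_gc + e_g, with reference counts X, abundances f, and unexplained signal e.

Hold total T cell signal and other populations fixed, and let d_g = X_g,CD8 − X_g,CD4. Moving an amount δ from CD4 to CD8 leaves squared error Σ_g (e_g − δd_g)². Until a coefficient reaches zero, its minimum lies at

δ = Σ_g d_g e_g / Σ_g d_g².

Similar references make the denominator small, so one huge tumor-derived e_g drives the estimates in opposite directions. Trimming by X cannot detect it. We must screen Y.

Therefore, correlate the two estimates across blocks. At Pearson r ≤ -0.3, collect each block's highest-counting signature gene, delete that whole set from all blocks and references, and refit. Continue until r exceeds -0.3, merging the subsets only if this fails or exhausts their markers.

Report the deletions and both correlations. Crossing this heuristic threshold does not establish accuracy, so compare the rankings with stained sections.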